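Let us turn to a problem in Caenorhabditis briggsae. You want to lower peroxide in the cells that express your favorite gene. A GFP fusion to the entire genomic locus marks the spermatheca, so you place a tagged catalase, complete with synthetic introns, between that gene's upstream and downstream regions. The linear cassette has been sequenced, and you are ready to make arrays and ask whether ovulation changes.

The words to notice are "entire genomic locus." That reporter included native introns, which your cassette discards, so nobody has shown that the flanks suffice. In C. elegans, the glb-12 flanks cannot drive somatic gonad expression without native introns, even when synthetic ones are provided. If your gene behaves similarly, normal ovulation might only mean that the spermatheca never made your enzyme.

Fortunately, you can try supplying the introns without rebuilding anything. Amplify all of them from C. briggsae genomic DNA as short products, letting neighbors share a product, and purify them. Inject each at 2–6 ng/µL with your cassette at 25 ng/µL and a marker. Injected molecules join into arrays, which presumably brings intronic enhancers within reach of the promoter.

Now, the evidence comes from one gene in another species, so you must check. Look for the tag in the spermatheca in at least ten animals from several lines, beside the genomic reporter and lines injected without fragments. Only when the enzyme is there should you start counting ovulations.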